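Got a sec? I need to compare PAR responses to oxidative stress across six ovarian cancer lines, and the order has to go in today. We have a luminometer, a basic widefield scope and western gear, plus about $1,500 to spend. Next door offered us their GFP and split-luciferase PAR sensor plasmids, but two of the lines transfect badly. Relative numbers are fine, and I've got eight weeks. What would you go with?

I'd go with anti-PAR westerns. They measure endogenous PAR in all six lines with equipment you already have, whereas uneven transfection would confound either sensor.

Today, order a well-established PAR antibody such as 10H, a matching secondary if needed, olaparib, the PARG inhibitor PDD00017273, fresh H2O2, membranes and a total protein stain. Small sizes should fit your budget.

Spend two weeks piloting on two lines, trying 0.1, 0.5 and 1 mM H2O2 for 5, 15 and 30 minutes. Then run all six at one dose with an early and a late time, in three independent experiments. Include untreated cells and a control pretreated for an hour with 1 to 10 µM olaparib. Match cell density and treat in the same volume of pyruvate-free medium, since both cells and pyruvate consume peroxide.

Lyse quickly with both inhibitors in the buffer, quantify the whole smear against total protein, and put one pooled treated lysate on every gel so you can compare blots. Report basal and induced signal separately, because near-zero baselines make fold changes unreliable.

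If lanes become limiting, dot blot the same lysates. Immunofluorescence with the same antibody on your widefield is better if you need cell-to-cell variation.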